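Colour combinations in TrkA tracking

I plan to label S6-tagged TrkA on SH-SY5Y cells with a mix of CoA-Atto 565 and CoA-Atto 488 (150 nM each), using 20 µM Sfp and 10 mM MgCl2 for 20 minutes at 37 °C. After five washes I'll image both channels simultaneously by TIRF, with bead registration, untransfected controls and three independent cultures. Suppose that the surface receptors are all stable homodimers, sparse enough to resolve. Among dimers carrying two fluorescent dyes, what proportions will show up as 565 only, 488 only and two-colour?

If each subunit is labelled independently, and a fraction p of attached dyes is Atto 565, doubly labelled dimers divide as p², (1−p)² and 2p(1−p). The familiar 25%, 25% and 50% requires equal incorporation, whereas only the concentrations have been matched.

The substrates differ in more than colour. Atto 488 is sulfonated and very hydrophilic, while Atto 565 is more hydrophobic, which can affect binding to Sfp and access to a tag beside the negatively charged cell surface. Sfp accepts many CoA conjugates, but not necessarily at equal rates. Abundant enzyme does not cancel this difference: both dyes compete irreversibly for the same tags, so even complete labelling preserves their rate ratio. Bead registration and untransfected controls cannot reveal the bias.

A twofold preference, which is quite plausible, would give about 44%, 11% and 44%. A threefold preference would give 56%, 6% and 38%.

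The likeliest result is therefore an excess of 565-only dimers, few 488-only dimers and under 50% two-colour, although the size and direction of the skew need measuring. Determine p under the same conditions using a monomeric S6-tagged membrane protein, correcting for each channel's detection efficiency, then adjust the mixture or use the measured p. A two-colour shortfall alone would not indicate monomers.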